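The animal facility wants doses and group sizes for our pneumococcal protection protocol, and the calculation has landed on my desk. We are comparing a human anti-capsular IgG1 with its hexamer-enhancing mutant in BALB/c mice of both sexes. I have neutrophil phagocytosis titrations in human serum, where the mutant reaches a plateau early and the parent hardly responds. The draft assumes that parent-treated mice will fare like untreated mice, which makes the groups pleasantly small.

My group sizes depend on how well the parent works in a mouse, and human serum cannot settle that. A parent that seems inert with human complement can drive uptake with mouse complement and protect the animals. If I assume it does nothing, I risk an underpowered experiment. I need curves in the recipient's serum first.

1. I will confirm equal binding, then dilute both antibodies twofold from 8 µg/mL.
2. I will run 2.5% BALB/c serum beside 2.5% pooled human serum depleted of IgG and IgM. That much mouse serum can support human neutrophils, and I will increase it only if a positive control barely beats background.
3. Each serum gets no antibody, an irrelevant IgG1, and both candidates with heat-inactivated serum (56°C, 30 minutes). Complement-dependent uptake should vanish on heating.
4. I will opsonize the fluorescent challenge strain for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Confocal microscopy will confirm internalization.
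5. From raw mean neutrophil fluorescence, I will calculate parent concentration divided by mutant concentration at equal uptake in each serum, giving a lower bound if the parent falls short. Normalizing to the parent would hide the very shift I am looking for.
6. I will confirm the mutant in 5% normal human serum for clinical relevance.
7. If the gap narrows in mouse serum, I will size the groups for a smaller difference, allowing for partial protection by the parent. I still expect the mutant to lead at equal doses.
8. I will request arms for the mutant, the parent at that dose, the parent about threefold higher, and an irrelevant IgG1.
9. I will measure bacteremia and survival, since 24-hour lung counts may miss differences, and analyze the sexes separately because males may be less protected.

The evidence covers one antibody family in one mouse strain, and the serum ratio is not a validated dose conversion. A small dosing pilot should check my assumptions before I fix the numbers.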